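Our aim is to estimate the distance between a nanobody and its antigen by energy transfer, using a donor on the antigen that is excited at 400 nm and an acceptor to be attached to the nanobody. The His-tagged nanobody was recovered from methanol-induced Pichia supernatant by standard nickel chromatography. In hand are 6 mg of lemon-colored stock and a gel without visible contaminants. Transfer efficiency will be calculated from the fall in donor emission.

Distance estimates will use only depigmented nanobody. Despite the gel, the color suggests tightly bound yeast pigment, which could absorb excitation light and mimic transfer. Neither salt nor Triton X-100 dislodges it. Desalted protein will therefore be recaptured on Ni-NTA and given 20 column volumes of 1% lauryldimethylamine N-oxide (LDAO), then 30 without detergent, before elution. Labeling will proceed once absorbance at 350–500 nm is undetectable. Because assay interference is unproven and the wash is little tested, we will compare treated and untreated unlabeled aliquots for donor dimming, yield and binding.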